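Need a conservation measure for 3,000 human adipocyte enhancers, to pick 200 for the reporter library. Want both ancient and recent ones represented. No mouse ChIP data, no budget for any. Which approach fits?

I'd classify the enhancers by how far back their sequence aligns, then use phastCons as a second measure of constraint. Both need only free public data. A conservation score alone won't do, because a low score can mean either young sequence or old sequence that evolves freely.

1. Define a 200 to 500 bp core for each enhancer on hg38, ideally the exact fragment you will clone. Centre it on an accessibility summit if available, and exclude coding exons, which inflate conservation.
2. Map the cores with UCSC liftOver chains to macaque, marmoset, mouse, dog, cow, elephant, opossum and chicken. Start with `-minMatch=0.5` and require mapping back to the original locus.
3. Assign age from the most distant species with a convincing match. Useful bins are primate only, shared with other placental mammals, shared with opossum, and shared with chicken. Call a sequence primate only when it is missing from all the nonprimates, since mouse alone has lost a great deal.
4. Recheck the primate only candidates at `-minMatch=0.1` and in an independently built alignment such as Ensembl EPO mammals, keeping those with no nonprimate match in either. Chains miss some regions that other aligners find, whatever the threshold, so old sequence can look young. UCSC multiz is a poor check because it comes from the same pairwise alignments.
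5. Add mean 100-way phastCons with bigWigAverageOverBed, plus the fraction overlapping conserved elements, which catches short constrained stretches.
6. Pick about 50 per bin, merging the oldest two if they are sparse. Match bins for enhancer signal, GC content and distance to the nearest promoter, and include a range of constraint within each.

Before ordering, repeat the mapping at thresholds of 0.3 and 0.7 and favour enhancers that stay in the same bin. Keep transposon-derived candidates if they map uniquely, because filtering out repeats would remove much of your young class. Leave room for positive controls and scrambled negatives too.

If you need finer ages, the Zoonomia mammalian alignment is better, though heavier to handle. If you only need constrained versus unconstrained, phastCons alone is an afternoon's work. Either way, describe the result as sequence age, since old DNA may have become an adipocyte enhancer only recently.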